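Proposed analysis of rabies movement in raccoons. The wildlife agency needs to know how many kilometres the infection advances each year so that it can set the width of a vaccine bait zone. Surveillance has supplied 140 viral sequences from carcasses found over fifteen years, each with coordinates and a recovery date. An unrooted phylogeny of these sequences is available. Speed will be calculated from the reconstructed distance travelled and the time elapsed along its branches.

Every speed has a branch duration as its denominator. To obtain durations, we will give treedater the unrooted tree, sampling dates and alignment length, letting it search for the root while fitting the clock.

Choosing the root beforehand from a root-to-tip plot, as in TreeTime or rtt with node.dating, overlooks the history that tips share. A misplaced root then stretches or squeezes durations. Expect that shortcut to fail model checks perhaps three times in ten despite clocklike evolution, versus about one in twenty or fewer for joint fitting. These odds may differ for rabies, so we will check our own fit.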